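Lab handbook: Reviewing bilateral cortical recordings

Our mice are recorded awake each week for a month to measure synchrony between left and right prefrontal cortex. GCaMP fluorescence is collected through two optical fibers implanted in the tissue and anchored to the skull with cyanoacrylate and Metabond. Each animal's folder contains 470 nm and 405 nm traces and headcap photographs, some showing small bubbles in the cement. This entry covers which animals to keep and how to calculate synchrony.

Rejecting animals for bubbly cement would discard valid recordings. Such flaws matter when a camera looks through adhesive on intact skull. There, self-curing materials can leave permanent blind areas, and UV-cured NOA61 is preferable because it can be corrected before setting. Our light travels inside fibers and bypasses the cement, so the standard procedure applies.

1. Keep using cyanoacrylate and Metabond, because their job here is mechanical.
2. Confirm that the headcap is firm and clean the ferrules, since movement and dirt disturb light collection.
3. Inspect both sides' raw traces every session. Implant performance varies from lab to lab, so judge each animal by its signal.
4. Fit the 405 nm trace to the 470 nm trace and calculate (signal − fitted control)/fitted control. This reduces bleaching and motion effects that could inflate synchrony.
5. Calculate the Pearson correlation between sides during comparable behavior, because running and arousal influence both hemispheres.
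6. Verify fiber placement histologically, since the comparison requires matching regions. Retain animals with stable signals and correct placement, whatever the cement's transparency.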